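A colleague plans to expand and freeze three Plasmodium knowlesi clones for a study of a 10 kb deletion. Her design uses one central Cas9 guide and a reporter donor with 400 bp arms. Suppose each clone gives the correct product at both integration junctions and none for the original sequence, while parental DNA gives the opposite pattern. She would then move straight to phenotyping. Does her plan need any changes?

In P. knowlesi, the edited share of survivors dwindles gradually as homology arms get farther from the cut, and longer arms regain much of it. At 5 kb, that makes 800 bp a better starting choice than 400 bp for someone who still has to find edited parasites. She, however, would already hold clones with correct junctions and no original sequence. Longer arms would only have made those clones easier to find, and the deletion would be identical. There is no reason to rebuild the donor, so she should freeze her stocks and begin phenotyping.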